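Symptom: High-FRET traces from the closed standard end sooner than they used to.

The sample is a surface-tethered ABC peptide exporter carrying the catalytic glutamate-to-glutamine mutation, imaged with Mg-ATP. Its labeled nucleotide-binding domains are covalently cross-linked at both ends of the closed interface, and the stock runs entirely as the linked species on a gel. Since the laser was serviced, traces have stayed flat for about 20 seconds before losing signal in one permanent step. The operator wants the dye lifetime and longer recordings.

Treat this as ordinary photobleaching. Loss of high FRET is ambiguous when a standard relies on the mutation alone, because some such mutants reopen as quickly as wild type. In that case, you would compare closed occupancy and dwell times for the mutant, vanadate-trapped wild type and an untrapped control. This standard is covalently held shut, so domain separation cannot be ending its traces, and that comparison is unnecessary.

1. Select single molecules and time each until its first irreversible dye loss.
2. Calculate k_bleach as the number of losses divided by the total time observed. Include time from molecules that survive to the end of the movie. The dye lifetime is 1/k_bleach.
3. Measure laser power at the sample, since servicing may have raised it, and replace the oxygen-scavenging buffer.
4. Lower the power and lengthen the frames until survival is adequate, remembering that slower frames can hide brief events in experimental samples.

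Measure the bleaching rate again at the final settings before using it to correct other recordings.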